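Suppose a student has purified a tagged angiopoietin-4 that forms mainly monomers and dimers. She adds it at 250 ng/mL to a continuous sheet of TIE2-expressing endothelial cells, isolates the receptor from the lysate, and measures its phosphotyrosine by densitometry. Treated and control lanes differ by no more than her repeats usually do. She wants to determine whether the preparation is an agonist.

Each band sums signal from receptors throughout the cells. Write its baseline as S, with a fraction f coming from junctions. If a weak ligand multiplies only that part by k, the band becomes (1 − f)S + kfS, giving a fold change of 1 + f(k − 1). For illustration, f = 0.05 and k = 5 give 1.2, easily lost in blot noise. More ligand need not enlarge f.

Restricting measurement to junctions pushes f toward one and recovers approximately k. Junctional brightness, however, is receptor amount multiplied by phosphorylation per receptor. Dividing by total TIE2 isolates activation.

She should therefore stimulate confluent cells for an hour, including vehicle and angiopoietin-1 and -2 controls, then fix and immunostain total and Tyr992-phosphorylated TIE2. In identically acquired, unsaturated images, she outlines hundreds of random contacts per condition using the total channel and computes background-corrected phospho/total. A consistent excess over vehicle in three or more independent experiments indicates agonism.

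Dilution is a plausible but unproven explanation for such discrepancies, and she should confirm signal specificity by TIE2 knockdown.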